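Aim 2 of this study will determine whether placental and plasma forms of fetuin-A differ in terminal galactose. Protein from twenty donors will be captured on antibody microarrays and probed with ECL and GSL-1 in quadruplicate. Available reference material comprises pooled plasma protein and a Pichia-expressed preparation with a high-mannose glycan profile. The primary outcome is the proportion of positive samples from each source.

The Pichia preparation will not be presumed negative. High-mannose yeast protein can bind these lectins more strongly than galactosylated protein does, so a cutoff based on it could conceal positives. Because laboratories' findings are mixed, we will check it against buffer-only spots.

Cutoffs will equal the mean plus three standard deviations of replicate digested samples, using β1-4-galactosidase for ECL and α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. We will verify removal and equal capture, and investigate high controls before use. Positives must exceed the cutoff and lose signal relative to mock digests.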